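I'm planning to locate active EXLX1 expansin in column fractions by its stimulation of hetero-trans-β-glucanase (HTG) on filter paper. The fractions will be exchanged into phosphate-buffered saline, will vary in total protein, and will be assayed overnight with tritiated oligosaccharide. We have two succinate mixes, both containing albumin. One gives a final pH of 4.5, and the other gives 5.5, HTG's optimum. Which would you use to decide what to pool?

Take care whenever the thing you're hunting is visible only as a change in another reaction. It is tempting to make that reaction as fast as possible, but detection depends on the gap between assisted and unassisted samples, which may be widest elsewhere. In your case, HTG could label the paper nicely in every tube while the expansin peak stays flat, and you might pour your best fractions away.

Use the pH 4.5 mix. EXLX1 stimulates HTG most there, only moderately at 6 or 6.8, and not significantly at 5.5. That is an empirical fact with no established cause. Confirm it first with known active expansin against buffer at those four values, looking for the largest reproducible ratio once inactive-HTG blanks are subtracted.

Keep the albumin at a final 0.33 mg/ml, or a fraction might look active simply because it is rich in protein. Before pooling, retest the peak with extra albumin. Real expansin stimulation survives even a 1250-fold excess, so pool the fractions that still beat buffer.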